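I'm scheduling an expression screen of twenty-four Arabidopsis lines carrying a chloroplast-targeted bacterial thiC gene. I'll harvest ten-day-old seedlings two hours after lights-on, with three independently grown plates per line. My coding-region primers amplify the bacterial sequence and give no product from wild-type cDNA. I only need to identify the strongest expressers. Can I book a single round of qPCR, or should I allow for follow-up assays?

Daily rhythms are the usual worry with thiamin genes, but your fixed harvest time keeps the samples comparable.

Your plants will contain two versions of a transcript, which matters whenever an assay adds them together, because one may fall as the other rises. With extra copies of Arabidopsis's own THIC and THI1, coding-region totals can look unchanged even when free thiamin is up more than tenfold, probably because the native copies are turned down.

For that masking to happen, the primers have to recognise both versions. Yours detect only the foreign one, so whatever native THIC does, it contributes nothing to your reading.

Book the single round. Use your three plates as biological replicates, normalise to stable reference genes, express the results relative to one expressing line, and take the highest forward.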